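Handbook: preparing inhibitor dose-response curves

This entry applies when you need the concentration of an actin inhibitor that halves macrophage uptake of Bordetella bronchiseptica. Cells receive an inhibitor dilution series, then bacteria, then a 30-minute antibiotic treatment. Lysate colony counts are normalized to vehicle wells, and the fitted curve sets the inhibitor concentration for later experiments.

1. Budget for 1 mg/mL gentamicin. The customary tenth of that may leave external survivors, giving your curve a false floor.
2. Validate this lightly documented dose by exposing full, macrophage-free inocula to 0.25–2 mg/mL for 30 minutes, washing, and plating entire samples.
3. Use the lowest concentration that consistently prevents all colonies. Even uninhibited recovery may be only 0.01% of input, so nearly complete killing is insufficient.
4. Let cytotoxic bacteria settle unaided when collecting the curve. Spinning promotes damage that admits gentamicin and erases real signal.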